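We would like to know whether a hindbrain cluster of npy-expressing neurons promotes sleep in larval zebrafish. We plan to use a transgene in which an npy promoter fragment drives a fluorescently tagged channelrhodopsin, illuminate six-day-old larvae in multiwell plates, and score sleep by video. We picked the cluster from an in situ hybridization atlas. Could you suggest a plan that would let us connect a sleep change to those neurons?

Begin by finding out how much of that cluster carries your channel. The atlas shows native npy expression, which a promoter fragment may not reproduce. In adult Drosophila, a driver for the neuropeptide sNPF rarely labels clock neurons reported to contain it, despite consistently labeling another region. That says nothing definite about your fish, but it makes a count worthwhile.

Take about five six-day-old larvae from the line you will test. Detect npy RNA by fluorescent in situ hybridization and the channel's tag by antibody. Identify the cluster from the RNA alone, then divide its tagged cells by its total cells in each fish. Note every other labeled population too. Strong signal elsewhere validates the stain without establishing coverage of your target.

Whole-animal illumination can activate those other populations, so attributing sleep to the cluster requires separate evidence, such as stimulation confined to it.

If most target cells are tagged, run the plates and add that localized test. If hardly any are, screen another line before collecting sleep data.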